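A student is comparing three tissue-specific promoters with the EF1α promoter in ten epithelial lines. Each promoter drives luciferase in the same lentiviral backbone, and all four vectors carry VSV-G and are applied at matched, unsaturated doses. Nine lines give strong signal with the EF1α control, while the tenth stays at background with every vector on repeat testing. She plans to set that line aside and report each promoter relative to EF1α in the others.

**1. When does filtering or dividing by a VSV-G control mislead?**

It misleads when the test particles enter through different glycoproteins. A line may then resist VSV-G alone, so excluding it loses real positives and dividing by its weak control inflates scores. In that design, signal from any envelope is grounds for keeping the line, and each envelope is scored separately.

**2. Does that concern apply to her vectors?**

No, it does not, because all four carry VSV-G. They share an entry route, so poor entry lowers the test and control signals by the same factor, which cancels in the ratio. None of her vectors offers another way into the tenth line.

**3. How should she analyse the data?**

She should proceed as planned. For each of the nine lines, she calculates (test − background)/(EF1α − background) and summarises across independent transductions. The result is activity relative to EF1α in that line. She lists the tenth as not measurable with these vectors, without concluding that the promoters are inactive there.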